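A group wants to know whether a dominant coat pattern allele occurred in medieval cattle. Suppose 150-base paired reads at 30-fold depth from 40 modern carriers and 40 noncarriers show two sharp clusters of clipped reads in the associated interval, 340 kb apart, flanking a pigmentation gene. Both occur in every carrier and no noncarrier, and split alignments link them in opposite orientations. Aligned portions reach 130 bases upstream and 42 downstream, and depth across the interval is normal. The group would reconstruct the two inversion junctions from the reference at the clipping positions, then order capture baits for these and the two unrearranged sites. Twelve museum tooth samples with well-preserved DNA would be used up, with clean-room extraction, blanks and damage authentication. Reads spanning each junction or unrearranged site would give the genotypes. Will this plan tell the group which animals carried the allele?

Perfect separation of 40 carriers from 40 noncarriers makes random mapping error an implausible source of the clipped reads. Opposite orientations fit an inversion, and normal depth excludes a duplication or deletion of the whole 340 kb. Good preservation, blanks and damage authentication address the usual worries about the teeth. The remaining issue is whether the reconstructed junctions are sequences that carriers actually possess.

Reads cross a junction at random positions. If two long, unique stretches are simply joined, some reads should lie mostly on one side and some mostly on the other, with aligned portions approaching 130 bases in both directions. Forty carriers supply hundreds of such reads, even if all are heterozygous. A maximum of 42 bases downstream therefore cannot reasonably be blamed on sampling. It suggests that the match to the reference ends there, or stops being uniquely alignable.

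A short inverted fragment copied from the distant site could produce these links without any large inversion, and would leave overall depth unchanged. A real inversion with extra fragments or repeated sequence at its ends is also possible. Clipping positions alone cannot distinguish these structures, and extending the reference beyond the 42 supported bases could create a sequence found in no animal.

Baits might still recover some carrier fragments through their correct half, and short reads ending within the supported stretch might match. Others would be captured poorly or fail to align to the assumed junction, while the normal chromosome of a heterozygote would be recovered efficiently. Carriers could then be scored as noncarriers, with clean blanks and authentic damage, and the teeth would be gone.

The plan cannot yet be trusted to identify carriers. The evidence against a simple junction is strong, although the true structure remains uncertain. The group should first assemble the carrier allele from the existing clipped reads and their mates, then confirm it with long reads from a modern carrier. Baits should be ordered, and teeth sampled, only once that sequence is established.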